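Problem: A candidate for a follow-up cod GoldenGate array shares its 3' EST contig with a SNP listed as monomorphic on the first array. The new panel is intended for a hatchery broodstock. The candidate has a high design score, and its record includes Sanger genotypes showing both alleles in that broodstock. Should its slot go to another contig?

Solution: Keep the candidate. An earlier monomorphic result matters when the next SNP on the contig is still only a prediction from EST reads. Such candidates give markers about a third of the time, against about half for those on untried or failed contigs, and normally go last. Here, the Sanger genotypes already confirm that this very SNP varies in the target fish, so its neighbour's result is no reason to penalise it. Rank it by design score as usual and include it in the order.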